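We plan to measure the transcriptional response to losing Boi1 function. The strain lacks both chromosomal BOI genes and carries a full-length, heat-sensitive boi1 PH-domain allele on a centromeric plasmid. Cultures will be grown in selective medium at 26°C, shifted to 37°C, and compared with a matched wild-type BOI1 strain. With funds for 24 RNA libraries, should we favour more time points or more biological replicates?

Either allocation assumes that the treatment really switches the protein off, and that is being inferred from the strength of the treatment. Yet a severe stress can call up defences that a milder one does not, leaving the target working after all. Replication then measures the wrong condition more precisely.

In this experiment, the shift meant to disable Boi1 may also sustain it, possibly by raising the PI(4,5)P2 available to its impaired PH domain. Mutant and control would look too much alike, and we might conclude that losing Boi1 hardly affects transcription.

Several full-length boi1 alleles fail at 35°C although they grow at 37°C, so the temperature must be settled before the libraries are divided. Spot dilutions of both strains at 26°C, 33°C, 35°C and 37°C, and read them after two days. Leave the allele on its plasmid, because attempts to obtain such alleles by integration have failed. If it shows the expected profile, use 35°C, measured in the flask, and run a growth curve to confirm the defect in liquid. Then allocate the libraries to two strains, three replicates and four times, with one before the shift and three spanning the onset of that defect.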